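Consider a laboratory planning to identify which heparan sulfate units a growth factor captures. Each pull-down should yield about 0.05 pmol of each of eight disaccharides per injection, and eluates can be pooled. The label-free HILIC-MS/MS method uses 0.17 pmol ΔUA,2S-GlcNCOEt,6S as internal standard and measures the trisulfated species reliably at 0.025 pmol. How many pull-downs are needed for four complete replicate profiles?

Sulfate loss from the trisulfated species would usually govern the estimate, but its yield is already twice what the method needs. Less conspicuous is the constant addition of a molecule resembling a different target. Background from an addition of this kind burdens that target selectively, so sensitivity for one compound cannot vouch for the rest.

The target here is ΔUA,2S-GlcNAc,6S. Four single pull-downs could leave it unmeasurable, or inflate it into an apparent binding preference.

The standard can raise this disaccharide's floor to roughly 0.25 pmol, probably by carrying an N-acetyl impurity. A provisional budget is thus at least five pull-downs per replicate, pooled into the same final volume and spiked once, or twenty altogether. Since lots and instruments may differ, first run replicate standard-only blanks and low calibrants at the smallest precise spike. Calculate 10s/slope, where s is the blanks' standard deviation in analyte-to-standard area ratio, and size each pool to exceed that amount comfortably.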